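To measure DNA repair in yeast, researchers count colonies produced by a cut plasmid and divide by those from a circular one. Certain helicase mutants yield few or none with the circle, probably because its telomere repeats interfere with its upkeep. The repair score becomes inflated or incalculable.

Likewise, bacterial promoters, which drive gene expression, are graded against a reference promoter. A regulator and inducer added for the experiment can weaken that reference, by an unexplained mechanism, and so raise the grade. Both experiments disturb their own denominators.

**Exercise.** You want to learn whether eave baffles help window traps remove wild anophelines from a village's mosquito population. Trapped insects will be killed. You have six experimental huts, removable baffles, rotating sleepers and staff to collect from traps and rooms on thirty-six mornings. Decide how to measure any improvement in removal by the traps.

**Solution.** In a "percentage removed", the trap catch would be the test signal, and trap plus room would stand where the circle or reference promoter does. Baffles can reduce the room count, perhaps by keeping mosquitoes outside. Removal would then appear better with no more insects killed.

This isn't found consistently across labs, so test for it. You need no replacement reference, since removal is an absolute number. Rotate the baffles and compare trap, room and total counts per hut-night, estimating ratios with confidence intervals adjusted for hut, sleeper and date. Claim improved removal only if the trap count increases, and propose diversion only if the total also holds up.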